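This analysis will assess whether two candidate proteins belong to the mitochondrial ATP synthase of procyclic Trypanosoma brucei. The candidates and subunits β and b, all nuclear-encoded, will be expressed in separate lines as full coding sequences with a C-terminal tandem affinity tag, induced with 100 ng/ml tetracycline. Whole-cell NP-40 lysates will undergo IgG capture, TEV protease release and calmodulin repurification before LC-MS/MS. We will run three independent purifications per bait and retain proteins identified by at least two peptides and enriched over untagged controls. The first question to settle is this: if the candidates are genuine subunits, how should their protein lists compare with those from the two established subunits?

Tandem purification under mild detergent conditions recovers proteins that stay bound to the bait through both steps, so any incorporated subunit should bring much of the same complex with it. The baits must first enter the mitochondrion, and a bulky tag might seem an obstacle. However, import usually depends on N-terminal or internal signals, which these full-length constructs retain, and the C-terminal tag can follow the unfolded chain through the translocases. Any bait left in the cytosol would mostly add chaperones, while the imported fraction would still recover the enzyme.

If the candidates are genuine subunits, their lists should therefore overlap extensively with those of β and b. We expect the F1 subunits α, β, γ, δ and ε, together with p18 and a shared set of stalk and membrane components. Recovery should be reciprocal, with each candidate also appearing in the β and b purifications. The lists need not be identical, because β may favour free F1 and small hydrophobic subunits are easily missed. A shared, reciprocal core across the three replicates will support assignment to ATP synthase.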